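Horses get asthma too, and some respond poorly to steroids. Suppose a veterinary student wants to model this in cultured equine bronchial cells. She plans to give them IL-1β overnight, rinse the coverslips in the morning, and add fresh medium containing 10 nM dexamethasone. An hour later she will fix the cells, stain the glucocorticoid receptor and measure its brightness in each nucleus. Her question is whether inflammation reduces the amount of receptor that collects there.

Notice that morning rinse. It takes the IL-1β away for the very hour she is measuring. Inhibition of nuclear receptor accumulation appears to need both earlier exposure and continuing signaling, so an effect that took all night to develop may be undetectable an hour after removal.

In a lung epithelial line, you would expect roughly the full steroid-only signal after washout, and about 70% if the cytokine stays throughout. Adding cytokine only with the steroid should do little. The evidence is narrow, so she must find out whether horse cells agree.

Have her run four steroid-treated arms, with IL-1β in neither phase, overnight only, during the challenge only, or in both. Every arm gets identical rinses, as do vehicle and cytokine-only controls. She then expresses each arm as 100 × its nuclear intensity / steroid-only nuclear intensity, and repeats the experiment independently.

The arm with cytokine in both phases answers her question. If it falls while the overnight-only arm holds steady, her original protocol would have hidden a real inhibition.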